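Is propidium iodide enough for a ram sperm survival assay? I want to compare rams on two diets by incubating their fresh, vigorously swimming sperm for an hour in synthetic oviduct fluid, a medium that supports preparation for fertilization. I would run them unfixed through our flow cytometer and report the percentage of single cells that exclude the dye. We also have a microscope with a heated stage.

Check it against motility first, since swimmers are alive. With highly motile stallion sperm in Hanks' solution containing lactate, pyruvate and albumin, this assay reads about 20–30 percentage points below motility. Whether ram sperm behave similarly is unsettled, but if so, you would undercount survivors.

Measure both on a vigorous control and look for clumps. If viability is clearly lower, try a fixable viability dye, fix in 2% paraformaldehyde, disperse with 1% Triton X followed by Accumax, and recheck. Without a gap, compare both preparations if clumps are common, and keep propidium iodide if they are rare.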